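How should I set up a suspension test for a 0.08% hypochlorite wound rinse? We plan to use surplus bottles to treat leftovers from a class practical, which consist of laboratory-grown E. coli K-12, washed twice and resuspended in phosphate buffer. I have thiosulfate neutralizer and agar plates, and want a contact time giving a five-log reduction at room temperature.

Best answer: Predicting real killing from cleaned laboratory organisms can mislead when the real targets have protection that the test ones lack. Cultured heartworm larvae, probably through frailty, succumb to drug levels that larvae from animals withstand. With chlorine rinses, lightly loaded tests overstate killing in exudate, probably because they lack its peptides.

Your real targets, however, are themselves washed laboratory cells in buffer, so there is no missing protection to restore.

Test that very suspension at its highest working density. Add rinse at the ratio you will use, neutralize samples at 1, 5 and 15 minutes, and plate them with the usual untreated and neutralization controls. Choose a time that reaches five logs in every replicate.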